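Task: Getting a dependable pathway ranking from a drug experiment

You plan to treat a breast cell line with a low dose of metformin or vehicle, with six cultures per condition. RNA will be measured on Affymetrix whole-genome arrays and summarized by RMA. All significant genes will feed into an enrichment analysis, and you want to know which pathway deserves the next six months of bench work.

What can go wrong: Enrichment software trusts its input. RMA can leave log ratios that curve with intensity, and differences in this curvature among arrays produce false hits and hide true ones. Some pathways consist largely of abundant transcripts, so a small shift at the bright end can promote a whole category. Correction may add genes or remove the bulk of a list that has no fold-change filter.

How to check: Remove control rows from the log2 matrix. Calculate a reference, r, as the row mean after trimming 25% from each tail. Plot M = x − r against A = (x + r)/2 for each array's values, x, and make the same plot for drug versus vehicle means. Ordinary scatter plots make bends harder to see. Level trends at zero need no action.

How to correct a bend:

1. Rank the N probe sets within each array and calculate each one's rank variance across arrays.
2. Reduce them to one invariant set of about 5,000. You can, for example, discard the most variable (N − 5000)/4 in each of four passes, re-ranking between passes. Sets of 500 or fewer give unstable fits.
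3. For each array, fit a lowess curve, f(A), to the invariant points with span 0.25. Inspect the fit, widening toward 0.5 if the points cover the range unevenly.
4. Interpolate for all rows and substitute x − f(A) for x.
5. Repeat the tests and enrichment, comparing replicate variance, known drug targets and both lists.

How to interpret it: A pathway that disappears could reflect either a measurement distortion or a real response that depends on abundance. Distortion is the stronger candidate, given that such curves also arise between replicates. Flatter plots and somewhat lower variance cannot separate the two, since fitting delivers both anyway.

What to pursue: Check any pivotal lost or gained genes by qPCR against external standards, and commit the bench work to a pathway that holds up after any needed correction.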